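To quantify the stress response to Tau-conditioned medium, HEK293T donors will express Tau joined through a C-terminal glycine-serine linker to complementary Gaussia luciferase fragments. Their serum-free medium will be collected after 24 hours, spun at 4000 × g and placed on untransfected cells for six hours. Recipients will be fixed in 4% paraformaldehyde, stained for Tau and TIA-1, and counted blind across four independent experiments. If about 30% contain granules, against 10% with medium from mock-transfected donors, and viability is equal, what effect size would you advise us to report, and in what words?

Your comparison measures what medium from Tau-reporter donors does relative to mock medium, so the main question is how far to attribute the difference. The luciferase fragments could alter Tau's folding or aggregation. A flexible C-terminal linker makes it less likely that they create the whole response, though mock donors cannot separate Tau from its tag or from other material released during overexpression. That would matter for a claim about native Tau, which needs untagged Tau, fragment-only and Tau-depleted media. It doesn't change the measured effect of this medium.

Serum withdrawal could itself induce granules, but both arms share it, and it is included in your 10% baseline. Equal viability also argues against selective cell loss producing a gap this large.

I'd report an absolute increase of about 20 percentage points, with the threefold ratio alongside and a confidence interval from the four paired experiments. Provided granules are scored by TIA-1 in both arms, you could write: "Six hours of exposure to conditioned medium from cells expressing split-luciferase-tagged Tau increased the proportion of cells containing TIA-1-positive granules from about 10% with mock-conditioned medium to about 30% (20 percentage points, approximately threefold), with no detectable difference in viability."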